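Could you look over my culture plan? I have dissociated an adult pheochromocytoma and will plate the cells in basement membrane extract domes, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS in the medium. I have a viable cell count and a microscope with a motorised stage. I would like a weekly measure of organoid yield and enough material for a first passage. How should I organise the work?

Most people would photograph the dome and later dissolve it, but that could miss your organoids. In these cultures, cells migrate out, and organoids can appear on the surrounding floor from about day 14. Cells inside form a web that contracts, around week four, into a dense cluster resembling one giant organoid.

1. At plating and weekly, tile the entire well at 4×, through the dome's depth. Record the original dome outline.
2. Before feeding, locate attached and loose organoids. Pipette gently from a clear spot and inspect the spent medium.
3. Tally outside organoids, inside organoid-like structures and dense clusters separately, using one size threshold and excluding plated aggregates. Divide organoids by viable cells plated, stating location and day. Dense clusters do not count towards yield.
4. At harvest, save the medium and rinse the floor before dissolving the dome. Tube dense clusters separately, then rescan for leftovers.

First passage may take five to nine weeks. Evidence for this growth pattern is limited, so let your scans confirm it.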